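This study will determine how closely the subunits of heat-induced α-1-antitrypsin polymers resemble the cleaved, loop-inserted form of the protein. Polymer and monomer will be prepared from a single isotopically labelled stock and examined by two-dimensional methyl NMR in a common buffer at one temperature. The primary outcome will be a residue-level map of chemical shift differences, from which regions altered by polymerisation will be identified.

All differences will be calculated against monomer cleaved at P1–P1′. Chymotrypsin and antitrypsin will be incubated overnight (molar ratio 1:1.5, 37 °C), quenched, and resolved by anion exchange. The protein budget will allow for substantial loss as covalent complex. Although Glu-C gives better yields, its P5–P4 cut inserts four fewer residues, producing offsets of up to approximately 0.3 ppm at the lower end of sheet A that would be misclassified as polymer-specific. Its product will therefore support assignment, but a region will count as altered only relative to the chymotrypsin product.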